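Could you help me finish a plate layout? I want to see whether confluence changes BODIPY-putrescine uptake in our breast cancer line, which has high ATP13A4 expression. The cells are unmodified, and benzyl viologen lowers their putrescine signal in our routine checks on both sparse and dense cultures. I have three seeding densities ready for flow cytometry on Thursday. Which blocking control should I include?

Use benzyl viologen as usual. It can fail when carried over to a different line whose uptake is driven by overexpressed ATP13A4, and that situation calls for the competing substrate MGBG. You are measuring native uptake in cells that already respond to your blocker, so you have no reason to switch.

At each density, pretreat with 1 mM benzyl viologen or vehicle for 90 minutes. Add 1 µM probe for two hours, wash, and read mean fluorescence. Subtract the unstained background, then compare total and blocker-sensitive uptake across densities.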